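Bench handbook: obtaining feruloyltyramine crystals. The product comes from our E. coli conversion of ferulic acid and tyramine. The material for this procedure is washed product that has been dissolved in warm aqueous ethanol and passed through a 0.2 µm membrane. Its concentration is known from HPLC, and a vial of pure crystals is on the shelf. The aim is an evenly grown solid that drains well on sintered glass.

Seeding can spoil filtration when feruloyltyramine precipitates in a live, fed culture and must be separated from the cells on a coarse filter. Here the starting material is a clear, cell-free solution whose supersaturation is set by cooling. This is an ordinary recrystallization, so seed it as usual.

1. Cool the solution to just below its saturation temperature, because seeds would dissolve in an undersaturated liquid.
2. Add pure crystals at about 0.5–1% of the dissolved mass, so that growth can begin before a burst of nucleation produces fines.
3. Stir gently at that temperature for about half an hour. Confirm that the seeds persist, which shows that the solution is at least saturated.
4. Continue cooling slowly, so that product deposits on existing crystals.
5. Collect the crystals under vacuum and rinse with a little cold solvent, which removes mother liquor while dissolving little product.
6. Dry to constant weight, and assay both solid and mother liquor, because purity and loss together show whether the solvent ratio needs adjusting.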